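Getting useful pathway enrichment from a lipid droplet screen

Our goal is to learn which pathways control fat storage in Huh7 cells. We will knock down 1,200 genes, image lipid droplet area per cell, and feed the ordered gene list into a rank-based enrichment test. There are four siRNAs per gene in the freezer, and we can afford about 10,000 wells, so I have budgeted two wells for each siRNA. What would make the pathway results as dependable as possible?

Enrichment inherits the errors in your gene order, and the largest comes from each sequence's off-target activity. Repeating a reagent preserves that error, and your budget buys just four sequences per gene.

Put those four together in equal shares, at 20 nM overall, and perform two independent transfections. That takes 2,400 wells instead of 9,600 and can order genes at least as reproducibly as averaging the singles.

Log-transform droplet area, subtract the plate's library median, and divide by 1.4826 times the median absolute deviation, assuming most knockdowns do little. Average the duplicates for your enrichment input.

Use the freed wells for unrelated sequences, first against the high-ranking genes driving your pathways, then across the library if affordable. Confirm key genes with individual siRNAs before believing a pathway.

Pooling has not come out equally well in every lab, so pilot both layouts on a gene subset, equally replicated. Compare their correlations with averaged scores from a second vendor's siRNAs, bootstrapping over genes. Without a clear advantage for singles, stay pooled.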